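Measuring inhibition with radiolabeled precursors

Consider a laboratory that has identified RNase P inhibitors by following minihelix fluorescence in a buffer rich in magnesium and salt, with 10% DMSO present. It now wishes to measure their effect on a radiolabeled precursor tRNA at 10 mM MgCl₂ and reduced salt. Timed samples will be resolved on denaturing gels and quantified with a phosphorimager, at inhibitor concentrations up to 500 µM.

The solvent must be validated again before stocks are made. Reusing the screening percentage seems reasonable because the enzyme is the same, but tolerance is a property of the whole reaction. A holoenzyme that cuts a minihelix in 30% DMSO at high ionic strength may accept only about 2% with a more natural substrate and fewer ions. At 10%, expect faint product bands even without inhibitor.

Using the labeled precursor in its intended buffer, record time courses at 0, 0.5, 1, 2, 5 and 10% DMSO. A level is acceptable when its initial slope, divided by the slope at zero, is near one. This measurement takes precedence over the approximate limits above, which come from few systems.

The required percentage equals 100 × highest dose / stock concentration. Delivering 500 µM at 1% therefore takes a 50 mM stock. Where that is impractical, dissolve fresh compound in PEG 200, aim for 10% in the reaction, and verify both solubility and cleavage rate. Sample during the linear phase, and always load a solvent-free lane beside the vehicle lane to expose any loss that normalization would mask.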